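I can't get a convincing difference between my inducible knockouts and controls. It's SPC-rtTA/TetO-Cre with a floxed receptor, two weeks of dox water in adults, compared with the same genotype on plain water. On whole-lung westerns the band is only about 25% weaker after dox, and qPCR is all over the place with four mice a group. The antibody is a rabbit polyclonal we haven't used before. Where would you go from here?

I'd measure deletion in sorted type II cells, because other lung cells expressing the receptor could easily mask a good knockout. Sort EpCAM-positive, LysoTracker-high, CD45/CD31-negative cells from three mice per group, then run genomic PCR for the deleted allele and qPCR with a primer inside the floxed exon.

Include floxed mice lacking Cre, since this system can leak. Deletion on plain water means your controls are partial knockouts, so switch to dox-treated, Cre-negative littermates carrying rtTA. Poor deletion after dox calls for 625 mg/kg chow, as mice drink bitter dox water poorly. If DNA and RNA show loss but the band persists in sorted cells, suspect the antibody.

Should leak or weak deletion persist, move to Sftpc-CreERT2.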